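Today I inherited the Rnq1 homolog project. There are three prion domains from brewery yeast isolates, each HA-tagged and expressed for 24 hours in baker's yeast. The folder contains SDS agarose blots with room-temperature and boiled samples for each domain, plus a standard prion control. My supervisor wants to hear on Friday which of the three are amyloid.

I will first confirm that the control dissolved when boiled. I must not require that of the homologs, though, because unfamiliar amyloids can partly survive the treatment, and some only get into the gel afterward. For each domain I will inspect both lanes and mark evidence of amyloid if either contains a polymer smear. If the boiled lane has one, I will add "heat-resistant," even when its partner is blank or purely monomeric. Such behavior is sparsely documented, so I will follow up those calls with thioflavin T.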